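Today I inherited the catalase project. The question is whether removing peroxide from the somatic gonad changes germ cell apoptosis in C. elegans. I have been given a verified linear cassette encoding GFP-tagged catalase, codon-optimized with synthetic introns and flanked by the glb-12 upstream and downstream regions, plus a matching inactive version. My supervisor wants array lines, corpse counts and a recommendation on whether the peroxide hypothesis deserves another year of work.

First I must get the native glb-12 introns into both injection mixes. These flanks cannot drive somatic gonad expression without them, whatever synthetic introns the cassette carries. If I skipped this, unchanged corpse counts might persuade us to drop a hypothesis we had never tested.

I can keep both cassettes as they are. I will amplify intron 1, introns 2 plus 3, and intron 4 from genomic DNA, then purify the three short products. Each goes in at 2–6 ng/µL, alongside 25 ng/µL cassette and 2.5 ng/µL myo-2p::mCherry. The inactive enzyme gets the same fragments, or I would be confounding activity with expression.

I have no figure for how much expression this restores, so I need to look. For each construct, I will inspect the somatic gonad in at least ten animals from several lines, using a full genomic reporter and fragment-free lines as references. Corpse counting starts once I can see both enzymes in that tissue. Until then, I cannot treat a negative result as evidence against the hypothesis.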